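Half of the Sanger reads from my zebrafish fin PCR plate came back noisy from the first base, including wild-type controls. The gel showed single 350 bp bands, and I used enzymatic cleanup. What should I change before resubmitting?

My best bet is incomplete cleanup. Leftover PCR primers give overlapping reads from both ends, and primer dimers can do similar damage while barely showing on a gel. Noise from the first base in wild types argues against real indels, which usually give clean sequence up to the variant.

Look at the raw traces first. Strong, overlapping peaks suggest carryover or a second priming site. Repeat the cleanup with fresh enzyme, typically 2 µL of ExoSAP-IT per 5 µL of product, for 15 minutes at 37°C and 15 minutes at 80°C. Mix and spin the plate, since small enzyme drops easily stay on the walls. Failures following rows, columns or edges point to pipetting or evaporation.

Weak, ragged peaks suggest too little template or sequencing primer. Estimate concentration against a ladder or by Qubit, because NanoDrop readings are misleading after enzymatic cleanup. About 5 to 10 ng per reaction with 3 to 5 pmol of a single primer suits 350 bp, though your provider's premix amounts take priority.

Before repeating the plate, send four failed samples, including a wild type, and two good ones, freshly cleaned and read separately in each direction. If only one direction works, use that primer. If both remain mixed, switch to bead or column purification and a nested sequencing primer at least 50 bases from your site.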